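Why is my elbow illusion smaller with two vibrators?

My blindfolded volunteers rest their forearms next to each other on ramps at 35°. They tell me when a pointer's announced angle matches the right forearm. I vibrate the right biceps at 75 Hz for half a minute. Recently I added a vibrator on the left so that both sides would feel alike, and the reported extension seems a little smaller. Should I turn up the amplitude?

Leave the amplitude alone and move the left arm. With parallel forearms, the brain seems to use the difference between their spindle signals, even when only one is judged. Vibrating both cuts the illusion by roughly a fifth, around 2–3°.

Rotate the left forearm outward about 90°, keeping its elevation, and that loss should mostly disappear. The evidence is limited, so check by randomising left vibration on and off in both postures, allowing baselines to recover. Each person's one-arm minus two-arm illusion should tend to be larger when parallel.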